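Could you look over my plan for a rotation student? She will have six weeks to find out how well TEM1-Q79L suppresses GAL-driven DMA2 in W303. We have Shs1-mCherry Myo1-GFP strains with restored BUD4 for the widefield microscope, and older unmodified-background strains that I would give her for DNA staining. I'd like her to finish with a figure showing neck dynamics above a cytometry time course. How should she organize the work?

A returning 1C peak arises when mothers and daughters become separate particles, whereas movies record the earlier loss of septins and closure of the ring. In your system these come apart. TEM1-Q79L restores septin clearance and growth with either BUD4 allele, but fully restores the cytometry profile only with the truncation in your older strains. Stacking the proposed panels would overstate rescue in the filmed cells.

In the first week, have her confirm restored BUD4 in the tagged suppressor strain and in wild-type and DMA2-only controls.

Next, she should induce for about 90 minutes and image both markers every 2 minutes for 2 hours at 30 °C, scoring clearance and constriction individually.

Give the most time to cytometry on those same three strains. She should synchronize raffinose cultures in G1, add 1% galactose 30 minutes ahead of release, and sample in raffinose plus galactose at 30 °C. Growth gets its own assay.

Tell her to expect partial rescue, which is a sound result, and have her build both rows of the figure from the restored strains.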